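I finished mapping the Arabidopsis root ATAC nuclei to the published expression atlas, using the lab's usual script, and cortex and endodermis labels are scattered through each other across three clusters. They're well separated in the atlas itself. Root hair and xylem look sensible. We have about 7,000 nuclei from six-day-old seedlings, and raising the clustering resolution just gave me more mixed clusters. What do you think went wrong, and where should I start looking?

I'd suspect the gene activity scores first, assuming that's what your script transfers labels through. Cortex and endodermis are sister lineages, so noisy scores can blur them while distinctive types still map well. Higher resolution can't repair those labels.

Start with pooled coverage and per-cell scores for marker sets, including SCR, MYB36 and CASP1 for endodermis and the atlas's top cortex markers. If the three clusters differ, the transfer is at fault. Check the script for mammalian defaults: ArchR's windows reach 100 kb, and even Signac's 2 kb upstream can catch an Arabidopsis neighbour. Try the gene body plus about 500 bp upstream, confirm that gene IDs match, and transfer again within ground tissue, using genes that distinguish the two types and excluding protoplasting-induced genes.

If each cluster contains separate cortex-like and endodermis-like nuclei, the clustering probably follows developmental stage or depth. Call peaks on those clusters, recompute LSI on that subset and drop components that track fragment count.

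If neither marker set stands out, low counts or poor TSS enrichment suggest weak nuclei to filter, while good nuclei may be young cells best labelled as ground tissue. Both sets together with high counts suggest doublets.

Should transfer remain noisy, annotate the subclusters by hand from their coverage.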